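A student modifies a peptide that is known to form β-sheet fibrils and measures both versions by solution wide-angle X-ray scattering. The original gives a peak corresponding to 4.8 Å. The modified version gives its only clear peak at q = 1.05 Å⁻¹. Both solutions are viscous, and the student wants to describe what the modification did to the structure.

Question 1: Has β-structure been lost?

Answer: These data cannot tell. Reflections depend on the whole lattice, so differently packed β-sheets can lack the 4.8 Å peak.

Question 2: What might the new peak represent?

Answer: Its spacing is 2π/1.05, or 6.0 Å. It may reflect sheet stacking, despite falling below 8–12 Å, but this is tentative.

Question 3: What would justify reporting differently packed β-sheets?

Answer: Matched samples should show fibrils by cryo-electron microscopy and a strong, narrow infrared band near 1620 cm⁻¹ in D₂O after trifluoroacetate removal.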